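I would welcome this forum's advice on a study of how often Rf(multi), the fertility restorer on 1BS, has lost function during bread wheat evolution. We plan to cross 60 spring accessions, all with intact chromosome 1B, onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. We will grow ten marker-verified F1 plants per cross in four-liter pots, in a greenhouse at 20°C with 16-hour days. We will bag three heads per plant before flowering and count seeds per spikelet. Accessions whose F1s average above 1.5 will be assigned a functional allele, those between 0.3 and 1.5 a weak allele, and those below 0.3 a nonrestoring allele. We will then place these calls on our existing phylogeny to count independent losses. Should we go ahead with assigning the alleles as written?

Suppose an accession's F1s average 0.8 seeds per spikelet. A weak Rf(multi) would give that result, but so could a fully functional allele in an unfavorable background. Each F1 has only one 1BS arm, restoration by a single dose in kotschyi cytoplasm is often incomplete, and half the nuclear genome changes with every cross. Conversely, restorers elsewhere could raise seed set and conceal a real loss.

Your design handles most other explanations. Bagging excludes stray pollen, markers for both parents exclude contaminants and the maternal haploids this cytoplasm can induce, and intact 1B rules out replacement by rye. Large pots at 20°C make stress sterility unlikely.

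Replication cannot remove the background effect, however, because all ten plants share it. Nor would clustering on the phylogeny validate the calls, since relatives share modifiers too. Even a few miscalled accessions could substantially change your count of independent losses.

What separates these explanations is whether fertility follows the accession's 1BS. To test a suspected weak or null allele, cross the accession to a known restorer such as Chinese Spring, use that hybrid to pollinate your tester, and genotype the progeny with markers flanking Rf(multi). A defective allele predicts lower seed set in plants inheriting the accession's segment than in siblings inheriting the reference segment. Unlinked modifiers predict similar averages.

So make the crosses, but record the three classes as restoration phenotypes, and add two checks before assigning alleles. Run that segregation test for each putative independent loss or weakening. Also backcross fertile F1s from the branches separating those losses to the tester's maintainer, confirming that progeny lacking 1BS are sterile.

I expect most strong restorers to hold up and some weak calls to reflect background. I am confident that F1 seed set alone cannot identify the allele, though unsure how many calls will change.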